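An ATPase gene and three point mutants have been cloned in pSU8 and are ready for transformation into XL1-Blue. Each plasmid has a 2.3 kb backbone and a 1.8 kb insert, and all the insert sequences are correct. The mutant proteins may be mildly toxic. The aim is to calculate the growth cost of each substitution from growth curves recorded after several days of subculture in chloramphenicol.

Most people would select at 25 to 40 µg/ml and compare growth directly. But each curve reflects whichever cells prevailed during subculture. Burdened cells can gain an advantage when host IS10 lands just upstream of cat, probably through increased resistance. Their descendants spread with intact inserts, so:

Backbone = 2.3 + 1.3 = 3.6 kb.

Growth then reflects two genetic changes. Therefore, select at about 10 µg/ml from transformation onwards, confirming that untransformed cells cannot grow. Dose evidence is limited, so size every backbone before and after growth, and calculate costs only from unchanged cultures.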